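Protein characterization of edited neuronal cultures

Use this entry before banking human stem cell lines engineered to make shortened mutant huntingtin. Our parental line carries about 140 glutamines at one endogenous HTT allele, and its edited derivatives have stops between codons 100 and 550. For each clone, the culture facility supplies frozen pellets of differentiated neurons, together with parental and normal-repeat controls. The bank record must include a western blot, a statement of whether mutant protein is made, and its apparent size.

Use mEM48 on nitrocellulose. Although the long repeat makes 1C2 look ideal, that antibody can miss exon 1-sized huntingtin at endogenous abundance, so an expressing clone could be recorded as a null.

1. Verify that each allele keeps the mEM48 epitope. It lies just beyond the proline-rich region of human exon 1, and an edit there could abolish detection.

2. Sonicate pellets in RIPA with protease inhibitors and load whole lysate, so that aggregates are not discarded. Favor younger cultures, since in mouse brain the soluble signal shifts into aggregates with age.

3. Run a 4-12% or 4-20% Tris-glycine gel. Include both culture controls and exon 1 transgenic mouse lysate with a similar repeat. Load less of the transgenic sample, which will be much stronger.

4. Transfer everything, including the stacking region where aggregates lodge, to nitrocellulose. PVDF can lose the small fragment while longer forms remain reassuringly visible.

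5. Begin with mEM48 at 1:50, then titrate against positive and normal-repeat lysates, because preparations vary in strength.

6. Find the soluble band by alignment with the exon 1 control. Expect roughly 50 kDa, nearly double its calculated mass. On 3-8% Tris-acetate it can sit near 100 kDa, so markers alone are unreliable.

7. Require its absence from normal-repeat neurons. Add wild-type mouse brain as a check on the transgenic lane, because mouse IgG heavy chain also runs at 50 kDa. Edited clones should lose full-length mutant protein and its larger fragments.

8. Assign the truncation by sequencing. Proteolysis or incomplete splicing can give an exon 1-sized band from a much longer allele, whose predicted product may never appear.

This guidance comes from mouse brain, the antibody and membrane evidence is thin, and findings elsewhere are mixed. Test both antibodies on both membranes with your own neurons before recording any clone as negative.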